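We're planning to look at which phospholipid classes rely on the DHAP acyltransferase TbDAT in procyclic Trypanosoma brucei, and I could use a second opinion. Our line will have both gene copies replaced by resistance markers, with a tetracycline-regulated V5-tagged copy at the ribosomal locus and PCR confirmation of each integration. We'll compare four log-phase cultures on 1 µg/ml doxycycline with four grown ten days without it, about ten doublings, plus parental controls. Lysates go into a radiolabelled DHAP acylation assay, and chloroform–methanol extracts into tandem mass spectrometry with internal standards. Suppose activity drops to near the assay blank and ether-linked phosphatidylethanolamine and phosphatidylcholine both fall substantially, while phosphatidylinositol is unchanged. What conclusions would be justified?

Your methods were largely developed on mammalian material, so it is worth asking which assumptions carry over. The acylation assay only reports one enzyme cleanly if others contribute little, and some glycerol-3-phosphate acyltransferases also accept DHAP. Here, activity falling almost to the blank would itself show that any such contribution is small under your assay conditions. Ten doublings also dilute pre-existing enzyme and lipid roughly a thousandfold, so carry-over should be negligible.

Routine lipid annotation often assumes that diacyl species dominate, whereas trypanosomes are rich in ether lipids, particularly in phosphatidylethanolamine. Ether species can share a nominal mass with odd-chain diacyl species, and plasmalogens fragment differently from diacyl standards. However, tandem spectra can resolve the assignments, and response differences largely cancel when you compare the same species between cultures. These effects could shift absolute amounts, but are unlikely to create a substantial fall in two classes that tracks enzyme loss.

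The extraction also assumes that the lipids of interest enter the organic phase. That holds for the three classes you name, but not for the abundant protein-linked GPI anchors of procyclics. Your phosphatidylinositol result therefore describes the free pool. Much of that is diacyl and can be made from glycerol-3-phosphate, so its stability makes sense and argues against a general loss of lipid or poor recovery.

With induced cells resembling the parental controls, you would be justified in concluding that TbDAT provides most of the measurable DHAP acyltransferase activity and is needed to maintain normal levels of ether-linked phosphatidylethanolamine and phosphatidylcholine. This fits its role at the entry to ether lipid synthesis. Bulk phosphatidylinositol does not detectably depend on it under these conditions. The remaining ether lipid could come from serum or residual synthesis, and GPI anchors would need their own analysis.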